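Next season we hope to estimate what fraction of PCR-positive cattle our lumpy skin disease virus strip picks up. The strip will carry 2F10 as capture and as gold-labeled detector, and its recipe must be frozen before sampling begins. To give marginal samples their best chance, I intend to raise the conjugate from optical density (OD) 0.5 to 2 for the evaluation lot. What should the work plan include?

Settle the conjugate first, or you may spend the season evaluating a fainter strip. That increase weakens 2F10-only lines, and so does loading more antibody onto the gold. Not every lab's single-antibody assay behaves this way, so map yours across OD 0.5–8 and 0.5–2 times the minimum stabilizing load, at a set volume, alongside negative samples. Do likewise with 2C6 capturing a different epitope, which should give about threefold more signal. Compare detection limits directly using antigen dilutions, then freeze the best recipe, favoring the pair if its negatives stay blank.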